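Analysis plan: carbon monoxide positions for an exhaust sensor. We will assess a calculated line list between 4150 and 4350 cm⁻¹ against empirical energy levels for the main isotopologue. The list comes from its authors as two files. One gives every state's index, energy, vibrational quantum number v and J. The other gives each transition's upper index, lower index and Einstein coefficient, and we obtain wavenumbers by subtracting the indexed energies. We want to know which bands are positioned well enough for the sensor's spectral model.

Lists of this kind arise by solving the nuclear motion problem separately for each J and then calculating transition strengths between the resulting states. Each energy therefore comes with its J, and each transition points to two particular states.

Trouble can enter when such a list is recast as database records in which upper J must be inferred from lower J and a P/Q/R letter. The letter can be wrong while position, intensity and lower state remain intact. A join on labels then selects the wrong upper level, giving an error of about 2BJ per unit of J, where B is the rotational constant. Such records should first be identified in their parent list by lower state, wavenumber and intensity.

Here we hold the parent itself. Upper J and upper energy come from the same row of the states file, and no branch letter intervenes. There is no branch label to repair, so we will match directly on quantum numbers.

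1. We will attach v, J and energy to both ends of every transition through the indices, and select the sensor's spectral range.

2. We will express the calculated and empirical energies in cm⁻¹ relative to the lowest level.

3. We will join each upper and lower state to the empirical table on v and J. We will impose no limit on wavenumber disagreement, since large differences are what we need to find.

4. We will compute each residual as the list's wavenumber minus the empirical difference E′ − E″. Transitions lacking either empirical level will be reported separately as untested.

5. We will plot absolute residuals against wavenumber with a logarithmic vertical axis, distinguishing strong from weak lines, and tabulate the median and maximum for each band.

6. We will interpret residuals beyond the empirical uncertainties as errors in the calculated positions. Bands within the sensor's tolerance will be accepted, and the others will receive empirical positions where these exist.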